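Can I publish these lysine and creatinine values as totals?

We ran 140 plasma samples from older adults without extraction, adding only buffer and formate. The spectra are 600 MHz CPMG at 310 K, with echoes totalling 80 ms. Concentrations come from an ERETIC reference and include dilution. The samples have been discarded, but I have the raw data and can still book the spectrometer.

They need one more step, because the echo train removes signal from molecules bound to protein and ERETIC cannot detect that loss. Fortunately, fast exchange leaves a matching increase in peak width.

Use your booking to run protein-free lysine, creatinine and formate in your buffer at 310 K. Shim well and process with identical apodization. Then fit the half-height width of one resolved line per compound in the standard and in every participant's spectrum.

Suppose creatinine measures 1.65 Hz in plasma and 1.10 Hz in the standard, while nonbinding formate measures 0.95 and 0.80 Hz. Shimming explains 0.15 Hz of the 0.55 Hz difference, leaving 0.40 Hz. Your multiplier is 0.9984 + 0.567 × 0.40, so 70 µM becomes 86 µM.

Repeat this for each compound and person, without an additional T₂ correction. Inspect the lysine deconvolution especially, since unreliable widths defeat the method. The coefficients come from a single instrument, so test them on reference plasma, then publish your values as linewidth-corrected estimates of the totals.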